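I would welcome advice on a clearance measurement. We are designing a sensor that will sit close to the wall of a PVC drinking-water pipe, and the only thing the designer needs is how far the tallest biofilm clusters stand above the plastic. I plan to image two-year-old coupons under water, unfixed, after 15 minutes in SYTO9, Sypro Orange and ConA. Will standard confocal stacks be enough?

They will. Mature clusters on PVC can appear hollow, which matters when someone interprets their volume, and anyone asking whether cells are increasing needs counts and ATP. Your designer needs the height of the upper surface, which stays visible above a dark core.

Keep your 15-minute stain and use a water-dipping objective so that the film remains hydrated. Survey each coupon at low magnification first, since a few random fields could easily miss the tallest clusters. At each candidate, collect a stack running from the plastic to clear water above the summit.

Stained PVC gives a signal of its own. Use a sterile coupon, stained identically, to recognise that band and avoid mistaking it for biofilm. Locate the plastic surface beside each cluster, which limits errors from tilt, and subtract that level from the level of the highest connected biofilm signal. Apply one threshold rule throughout and ignore floating debris.

Go ahead with standard stacks, and give the designer the distribution of top heights together with the maximum.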